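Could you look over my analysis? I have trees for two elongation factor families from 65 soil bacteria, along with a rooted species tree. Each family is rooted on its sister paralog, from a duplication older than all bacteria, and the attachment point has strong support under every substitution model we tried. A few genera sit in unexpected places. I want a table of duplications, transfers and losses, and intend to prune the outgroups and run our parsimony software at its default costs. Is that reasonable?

Yes, go ahead. I would be wary of the defaults if you were asking the software to find the roots. In that job, loss/duplication/transfer costs of 1/2/5 do better than 1/2/3, and families with many transfers or noisy trees are better rooted by minimal ancestor deviation. Your roots, however, come from the ancient paralogs, so reconciliation has no root to choose. A cost that improves rooting cannot be assumed to improve event counts.

Here is the plan.

1. Prune each outgroup, preserving the root where it attached.
2. Supply the trees as rooted, and make sure any root search is switched off.
3. Reconcile them with the species tree at the usual costs of 1 for loss, 2 for duplication and 3 for transfer.
4. Sample equally optimal reconciliations, and report which events appear consistently.
5. Check branch support around the oddly placed genera, because a poorly resolved branch can look like a transfer.

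State the costs beside your table, since parsimony counts always depend on them.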